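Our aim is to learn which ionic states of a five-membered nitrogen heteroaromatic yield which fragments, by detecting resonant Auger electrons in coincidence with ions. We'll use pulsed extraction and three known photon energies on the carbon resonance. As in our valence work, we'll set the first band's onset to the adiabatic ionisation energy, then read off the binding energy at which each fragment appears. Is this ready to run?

One step borrows a band shape from your valence work and applies it to a different route of ionisation. An onset marks the lowest level only while that level receives appreciable intensity. When the geometry evolves in a short-lived intermediate, the intensity can move up the vibrational ladder, and the visible edge follows.

Carbon core excitation can do this to your first band. Forcing its edge onto the adiabatic value would lower all your binding energies, plausibly by a tenth of an eV or several. Fragments would seem to form with less energy than they need, and their thresholds might appear to depend on the photon energy.

Before running, change the plan so that the most shape-stable band sets the scale. Record and calibrate a direct spectrum with the same electron resolution. Lay each isolated one-hole band over its resonant versions, adjusting only height and position, and select the closest match that has a clear peak. Fix that peak at its direct binding energy in all three data sets. If nothing matches, take the correction from off-resonance spectra with identical analyser and extraction settings.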